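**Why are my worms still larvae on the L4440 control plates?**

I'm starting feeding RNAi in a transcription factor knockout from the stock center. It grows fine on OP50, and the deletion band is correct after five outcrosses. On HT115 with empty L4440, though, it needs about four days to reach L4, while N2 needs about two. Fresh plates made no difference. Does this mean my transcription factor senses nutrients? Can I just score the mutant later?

**Accepted answer**

Hold off on both until you have tried a second allele. HT115 by itself can expose an unrelated mutation that barely shows on OP50. RB2355 has one in *chca-1*, which encodes a copper importer. That is only one stock, so yours needs its own diagnosis. Your PCR checks one locus, and five outcrosses can easily preserve its neighbors.

Get an independent null, ideally by CRISPR in your N2. Bleach it, N2 and several of your outcrossed lines, then split the eggs between OP50 and pure empty-vector HT115. Don't chunk, because as little as 1% OP50 can make a bad line look acceptable. Follow three replicates of over 50 worms to mid-L4, giving them at least five days.

If the new null grows normally, use it or a line that matches it. If it also lags, and restoring your gene rescues growth, the diet effect is real.

You can try 10 µM copper chloride as a clue to copper deficiency. However, supplementing the screen or scoring later would leave any second mutation there to distort your hits.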